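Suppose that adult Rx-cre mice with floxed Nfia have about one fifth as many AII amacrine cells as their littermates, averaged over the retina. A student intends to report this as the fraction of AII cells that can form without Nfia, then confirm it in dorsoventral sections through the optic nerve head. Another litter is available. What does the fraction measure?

Start with how a cell enters the count. In a simplified region, let C be the normal AII density, e the fraction of would-be AII cells that retain NFIA, and s the fraction of the others that are nevertheless present. Assuming that cells retaining NFIA develop normally, the knockout density K satisfies

K/C = e + (1 − e)s.

The student is treating K/C as s, which works when e is zero. But a ratio of one fifth also results if e is one fifth and s is zero. The count establishes a substantial loss and cannot distinguish these explanations.

In this cross, the AII cells remaining in partly depleted regions all contain NFIA, probably through escape from recombination. They belong to the first term. Retention also depends on position, since large portions of nasal retina lose NFIA entirely while other regions keep scattered positive cells. Averaging mixes these regions, and a central dorsoventral section omits nasal retina. The procedure follows from this.

1. Preserve position by marking the nasal side at dissection.
2. Separate the two terms by co-staining knockout and littermate wholemounts for NFIA and an AII marker. The interpretation depends chiefly on this step.
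3. Estimate e for nasal, dorsal and ventral retina as knockout double-positive density divided by control double-positive density in that region. The nasal bias is known from one colony, so this checks it in yours. Higher dorsal and ventral values mean that the proposed sections miss the best deletion.
4. If so, try separate nasal counts against position-matched controls, although a gain over pooling isn't established. Choose fields by NFIA loss, because choosing by AII loss selects on K itself.

Even a positive s would not prove formation without Nfia, because AII cells survive deletion after they have formed. The student should report roughly 80% loss and state the NFIA status of the remainder.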